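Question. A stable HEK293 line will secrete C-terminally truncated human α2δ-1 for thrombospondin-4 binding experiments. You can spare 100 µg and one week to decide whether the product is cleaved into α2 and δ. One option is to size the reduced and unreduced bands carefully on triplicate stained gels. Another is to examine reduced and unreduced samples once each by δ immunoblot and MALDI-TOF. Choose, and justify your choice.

Model answer. Triplicate gels measure a proxy very precisely. Replication reduces scatter, but if something other than the event of interest moves the proxy, every replicate repeats the same false message.

The proxy here is faster migration, and the event is release of δ. It happens that this soluble construct shifts from about 200 to 180 kDa on reduction even though it is mostly uncleaved. The effect has no established explanation. Three gels would merely add confidence to an overestimate of cleavage, and the binding data would be assigned to the wrong form.

I choose the second option. Processing cannot be read from which way the band moves or how far, whereas retention of the C-terminus and of mass can be tested. On the blot, δ signal in the large reduced band marks uncut protein, and a faint small band beside it suggests a minor cut fraction. In the spectra, reduction should remove about 11 kDa plus glycans from cleaved protein, but change uncleaved protein by no more than about 0.1 kDa. I would require both methods to agree, and report the predominant form without a precise percentage.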